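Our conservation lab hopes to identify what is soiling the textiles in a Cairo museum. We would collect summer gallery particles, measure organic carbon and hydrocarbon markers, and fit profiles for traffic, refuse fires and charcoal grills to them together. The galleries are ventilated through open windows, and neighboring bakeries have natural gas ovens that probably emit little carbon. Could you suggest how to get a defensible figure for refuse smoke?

Include the bakeries' gas in your base model. For outdoor winter air in the Kathmandu Valley, this kind of fit assigns about half again as much carbon to garbage when a tiny gas source is omitted, with nearly identical fit statistics. That result may not transfer to your galleries, but if it does, your refuse figure would depend heavily on one omission.

Refit the same samples with only gas removed and compare every contribution. Borrow no correction factor. Give both estimates if the change exceeds model uncertainty, and otherwise use the base result.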